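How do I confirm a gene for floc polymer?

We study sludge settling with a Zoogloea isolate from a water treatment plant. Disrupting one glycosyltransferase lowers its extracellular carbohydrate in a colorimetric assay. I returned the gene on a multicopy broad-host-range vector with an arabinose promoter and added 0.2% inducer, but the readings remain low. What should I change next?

Most people would add more arabinose, but surplus enzyme can itself block polymer production. The uninduced promoter may already supply enough.

Assay zero alongside 0.2%, omitting glucose, in mutant and wild type carrying either insert or empty vector. Match growth phase and normalize carbohydrate to biomass. If the insert repeatedly restores the uninduced mutant, you have confirmation. If inducing it reduces wild-type output or growth relative to vector, that dose cannot judge rescue. Increase arabinose only when rescue falls short and the wild type tolerates it. How widely this happens is unknown, so keep both treatments.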